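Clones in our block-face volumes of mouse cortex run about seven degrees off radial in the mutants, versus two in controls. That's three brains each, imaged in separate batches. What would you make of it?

I would treat it as a lead, but not yet a phenotype. If mutants and controls were imaged in separate batches, genotype is confounded with batch, and five degrees could easily come from geometry or handling. I would check these in order:

1. One batch may be distorted. Block-face planes can drift sideways, shearing a stack that still looks smooth, and about 9 µm per 100 µm of depth can add five degrees. Blade push is a possible cause, and your rig needs its own check. Plot tilt direction, since a common lean along a stage or cutting axis suggests an artefact, whereas biology should usually mirror between hemispheres. Check the voxel dimensions and register each brain to an atlas, looking for shear, incorrect z spacing or uneven shrinkage. Aligning neighbouring planes on the tissue cannot separate drift from real tilt.
2. The radial reference may differ between batches. A different mounting tilt changes apparent angles measured in section planes. Remeasure in three dimensions against the local pial normal, which corrects for mounting but not shear, then against nearby penetrating vessels or apical dendrites outside the clone. If these lean with the clones, the effect is not specific to clonal arrangement.
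3. The clones may not be comparable. Radial is harder to define in strongly curved cortex, and short or sparse clones have noisier axes. Because unsigned angles cannot fall below zero, extra noise alone raises the mean. Compare clones matched for area, depth span and cell number.
4. The mutants may really have altered migration or a disturbed radial glial scaffold. That becomes convincing if the difference survives these checks, appears in all three brains, and comes with greater tangential spread of sister cells.

Do the remeasurement blind to genotype and plot one summary per animal. Your sample size is three per group, however many clones you have, so use animal means or a mixed model.

The deciding experiment is a new set of littermates, processed together and imaged in interleaved order, with perhaps five or six per genotype as a starting point. Embed them with fluorescent agarose beads spanning several sections (about 90 µm for 15 µm cuts), a few hundred per plane. A sphere's cross-sections share one lateral centre, so fit all plane offsets together from the matched centres and subtract them before measuring angles. If you kept the sections, staining for radial glia at embryonic or neonatal ages, or apical dendrites later, offers an independent check meanwhile.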